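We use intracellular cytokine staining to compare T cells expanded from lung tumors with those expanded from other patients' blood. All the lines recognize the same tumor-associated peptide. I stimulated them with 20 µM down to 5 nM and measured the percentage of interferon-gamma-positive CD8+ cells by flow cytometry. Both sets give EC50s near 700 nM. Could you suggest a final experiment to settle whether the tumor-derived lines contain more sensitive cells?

Carry the dilutions down to roughly 10 pM. Whatever the instrument, a mixed line's EC50 tracks its dominant responders and can overlook rare sensitive clones. Acquire enough events to resolve a few percent of the peak response. Commit beforehand to comparing the last dose at which the unsubtracted positive percentage remains at least twice the unstimulated value. Then check backgrounds and express each curve relative to its peak, since having more responders can mimic greater sensitivity. This adapts a lightly tested ELISPOT readout, so verify any low-dose tail with a second aliquot.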